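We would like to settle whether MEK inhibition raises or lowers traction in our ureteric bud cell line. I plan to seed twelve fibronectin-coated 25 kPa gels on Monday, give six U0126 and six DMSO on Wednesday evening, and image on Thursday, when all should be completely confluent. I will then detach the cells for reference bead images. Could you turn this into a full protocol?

The detail that matters is that every gel will be completely confluent. In this system, U0126-treated cells pull more than controls at 100% but less at about 80%. Expect control traction to be nearly three times as high in the open sheet, with no detectable difference in treated cells. Your plan would invite the conclusion that the drug increases contractility, when a slightly sparser plating would suggest the opposite.

1. Find two seeding densities that give about 80% and 100% coverage on Thursday.
2. On Monday, seed six gels at each density, using one passage and one gel batch. Running them together matters because it is unsettled whether confluence itself or variation between culture runs shifts the control baseline.
3. On Wednesday, give U0126 to three gels at each density and matched DMSO to the other three. Stagger dosing so that exposure is equal at imaging.
4. On Thursday, image cells and beads, alternating among the four conditions. Record each field's coverage, and keep nearly confluent fields apart from closed ones, since pooling can cancel opposite effects.
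5. Count cells per area, because equally covered fields can differ in crowding.
6. Detach the cells, take the reference images, and reconstruct traction. Over the cell-covered area, square the traction magnitudes, average them, and take the square root.
7. Repeat the whole experiment with independent cultures.
8. Plot absolute traction for all four conditions. Compare drug with vehicle at each coverage, then compare each group with itself across coverages to see which one changes.

If controls differ while treated cells stay flat, describe exactly that, and do not present the higher treated value at 100% as a general gain in contractility. Split your twelve gels into four sets of three, and report the drug's effect separately for each coverage.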